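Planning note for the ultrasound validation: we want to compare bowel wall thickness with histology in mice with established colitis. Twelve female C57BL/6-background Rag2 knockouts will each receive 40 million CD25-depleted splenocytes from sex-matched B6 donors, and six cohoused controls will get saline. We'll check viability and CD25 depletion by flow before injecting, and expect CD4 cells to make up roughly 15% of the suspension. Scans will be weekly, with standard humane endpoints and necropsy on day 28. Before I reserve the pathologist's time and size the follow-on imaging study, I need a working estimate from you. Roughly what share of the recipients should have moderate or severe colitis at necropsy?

Forty million splenocytes at 15% gives each mouse about six million CD4 cells, more than ten times the usual dose of sorted naive cells. It is tempting to expect faster, more uniform colitis, but that depends on what else passes through the depletion.

Removing CD25-positive cells leaves the Foxp3-positive regulatory cells that express little or no CD25. If those are 1 to 3% of the remaining CD4 cells, each recipient gets roughly 60,000 to 180,000. They can regain CD25 and expand in a lymphopenic host, supported by IL-2 from the conventional cells. That approaches the numbers deliberately cotransferred to prevent colitis, and your CD25 flow check would look clean regardless.

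Their starting ratio to effectors is low, which argues against complete protection. However, disease in this model depends on a small inoculum expanding extensively against gut antigens in an empty host. A large inoculum fills that space sooner, reduces expansion per cell and supplies a broader regulatory repertoire. With B cells and CD8 cells coming along too, I would expect something closer to immune reconstitution than to a stronger colitis challenge.

Sex-matched B6 donors make graft-versus-host disease unlikely, and cohousing limits microbiota differences between groups. A strongly colitogenic flora could raise the incidence, but even conventional transfers commonly need five to eight weeks, so day 28 also works against you.

My working estimate is about 10%, or one of the twelve, with zero to three plausible. I'm fairly confident that affected mice will be a minority, and less sure of the exact share. I would not size the imaging study on this protocol. Switch to about 400,000 to 500,000 sorted CD4-positive CD45RB-high cells, and reserve the pathologist for weeks six to eight.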